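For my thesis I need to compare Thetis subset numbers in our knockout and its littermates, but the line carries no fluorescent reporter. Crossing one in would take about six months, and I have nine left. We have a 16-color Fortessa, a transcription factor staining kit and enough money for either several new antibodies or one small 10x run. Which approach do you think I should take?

Buy the antibodies and stain for RORγt directly. Comparing numbers takes many mice, which one small 10x run won't give you, and the cross would leave too little time.

I'd use a fixable viability dye, CD45, a dump (TCRβ, TCRγδ, CD19, B220, NK1.1, Siglec-F, Ly6G, Ly6C, CD64), MHCII, RORγt, CXCR6, NCAM1, EpCAM, CD11c, CD11b and AIRE. Put RORγt (clone Q31-378 or B2D) on PE or BV421. Stain surface markers first, fix for 45 minutes, then stain nuclear targets for an hour or overnight at 4°C.

Gate Lin− MHCII+ CXCR6− cells. Count TC I as MHCII-high NCAM1+ regardless of RORγt, since they express so little that requiring it can lose about half. Report their RORγt+ fraction too. Among RORγt+ NCAM1− cells, TC IV are CD11b+, and the remaining EpCAM+ cells split into AIRE− TC II and AIRE+ TC III. ILC3s provide an internal positive control, but set the RORγt boundary with an FMO because Thetis cells can be dimmer. Use an FMO for NCAM1 as well.

Spend a month piloting on P14 mesenteric nodes, when the cells are plentiful, checking that NCAM1 and CXCR6 survive your collagenase digest and fixation. Use AIRE to support the identity of RORγt-negative TC I, and revalidate that gate if you change age or tissue. Then collect eight to ten pups per genotype across at least three litters, acquiring whole samples with counting beads. Set up extra breeders now, as pups will be your bottleneck.

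I'd choose 10x, on hashtagged, enriched Lin− MHCII+ cells, only if your knockout is likely to alter RORγt or the subset markers themselves.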